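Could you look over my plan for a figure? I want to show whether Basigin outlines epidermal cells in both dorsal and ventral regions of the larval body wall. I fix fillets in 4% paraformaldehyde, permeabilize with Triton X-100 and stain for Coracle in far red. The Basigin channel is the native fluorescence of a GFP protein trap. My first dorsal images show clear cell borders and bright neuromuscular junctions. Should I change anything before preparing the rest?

A hurried verdict would reject your preparation on seeing Basigin, epidermis and fixation together, and would cost you a needless change of protocol. That concern applies to detection with rat anti-Basigin. Added after fixation, it can miss the epidermis while lighting up neuromuscular junctions, so it is applied to live fillets for 15 minutes, with Tween-20 in the later buffers.

Your signal comes directly from GFP. No antibody has to recognize Basigin, and you already see fluorescence in the tissue of interest. Carry on fixing first, and keep your Triton.

1. Dissect trap larvae of the same stage, together with some larvae lacking GFP. Open some dorsally and others ventrally so that each region is available undamaged.
2. Fix in 4% paraformaldehyde for the time that worked in your first preparation. About 18 minutes at room temperature is reasonable.
3. Wash, permeabilize and block in your usual buffers, shielding the samples from light.
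4. Incubate with anti-Coracle, leaving it off one fillet to check the secondary.
5. Wash, add the far-red secondary, wash again and mount in a medium compatible with GFP.
6. Image dorsal and ventral fields from matching segments at identical, unsaturated settings. Use the larvae without GFP to judge autofluorescence, especially from the cuticle.
7. Locate the borders in the Coracle channel, then assess GFP along them in several animals for each region.

Label the figure as Basigin-GFP, because a tag can affect where a protein goes. If you have an independent trap line, checking that it gives the same outlines would strengthen the conclusion. You can go ahead and prepare the remaining fillets.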